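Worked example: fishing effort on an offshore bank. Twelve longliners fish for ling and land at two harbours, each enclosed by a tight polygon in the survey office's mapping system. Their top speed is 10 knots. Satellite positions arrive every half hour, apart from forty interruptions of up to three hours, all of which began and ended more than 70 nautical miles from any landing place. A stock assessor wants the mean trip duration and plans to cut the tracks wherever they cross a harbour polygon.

First ask whether any reporting gap could conceal a port call. Polygon cutting fails when a vessel goes silent on its way in and resumes reporting on its way out, because two trips are then read as one. A shorter silence near the harbour can also misplace a departure or an arrival.

The test is spare time = gap − (d1 + d2)/v, where d1 and d2 are the distances to port before and after the gap and v is transit speed. A vessel that vanishes inbound and reappears outbound with time to spare for a stop has probably called there.

For these longliners, take the case most favourable to a visit. Steaming 70 miles in and 70 miles out at 10 knots takes 14 hours, whereas the longest interruption lasted three. The spare time is −11 hours, so no visit is possible, and reporting near the harbours is complete.

The assessor's plan is therefore sound. Cut at the polygons, count the offshore interruptions as sea time, subtract each departure from the following arrival, and average the durations.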